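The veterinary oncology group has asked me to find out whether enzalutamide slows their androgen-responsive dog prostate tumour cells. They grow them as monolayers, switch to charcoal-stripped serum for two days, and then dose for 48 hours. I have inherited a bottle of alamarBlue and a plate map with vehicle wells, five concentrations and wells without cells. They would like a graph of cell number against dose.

What catches my eye is an anti-androgen following androgen withdrawal. In human prostate cancer monolayers, that can push fluorescence above vehicle, increasingly with dose, while DNA and ATP hold steady or dip. Each cell apparently reduces more dye, which my cell-free wells cannot reveal. The evidence comes from one laboratory, so dog cells need their own check. I will measure DNA and ATP in matched wells, subtract blanks, and divide fluorescence by DNA, both as fractions of vehicle. Ratios repeatedly above one mean the dye overstates cell number. Their graph will come from DNA.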